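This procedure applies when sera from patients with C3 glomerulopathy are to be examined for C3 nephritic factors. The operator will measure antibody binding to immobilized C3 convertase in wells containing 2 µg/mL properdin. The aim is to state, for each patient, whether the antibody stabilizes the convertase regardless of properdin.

The natural first move is to call positive wells independent. However, most properdin-inhibited sera stay positive, because this dose only partly reduces their binding, possibly through competition.

1. Run hemolytic assays with and without the properdin blocker Salp20, since untreated serum hides inhibited activity.
2. Give each condition its own healthy donor cutoff, because blockade changes the baseline.
3. Titrate properdin in the ELISA only as support, since independent antibodies also lose binding.

Report stabilization only under blockade as inhibited, only without blockade as dependent, and in both conditions as independent.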